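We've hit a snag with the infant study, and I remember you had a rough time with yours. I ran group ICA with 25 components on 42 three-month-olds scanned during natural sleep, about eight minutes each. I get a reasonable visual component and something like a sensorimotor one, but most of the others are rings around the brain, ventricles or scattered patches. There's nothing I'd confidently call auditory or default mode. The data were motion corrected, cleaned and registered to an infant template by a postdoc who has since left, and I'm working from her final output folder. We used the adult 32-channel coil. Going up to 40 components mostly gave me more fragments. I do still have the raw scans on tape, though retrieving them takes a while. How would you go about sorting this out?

My best bet is that the final folder is less clean than you think, since rings and ventricles usually reflect motion and pulsation. Request the tapes now, and meanwhile find out from her scripts or logs what "cleaned" involved. A listed step may never have run, so if any pre-cleaning files survive, confirm that the final ones differ from them. Then I'd check these in order:

1. Look for residual motion in carpet plots and framewise displacement, using a head radius near 35 mm. Censor frames above about 0.25 mm, regress motion, white matter and CSF signals, and keep infants with five good minutes.
2. Flip through each infant's mean image on the template. Misalignment and loose masks also make rings. Re-register failures, preferably through a T2 image, and tighten the mask.
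3. Map temporal SNR, since small heads sit far from adult coil elements. If it's low and the data are unsmoothed, smooth by 4 to 5 mm.

The quickest test is to rerun 20 components on the stillest, best aligned 20 infants, and place a seed in auditory cortex. Bilateral auditory maps should be obtainable, but default mode is often fragmented at this age and during sleep, so don't make it your benchmark.

If her steps can't be reconstructed or the maps stay poor, reprocess five infants from raw with NiBabies, denoise them and compare before redoing all 42.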